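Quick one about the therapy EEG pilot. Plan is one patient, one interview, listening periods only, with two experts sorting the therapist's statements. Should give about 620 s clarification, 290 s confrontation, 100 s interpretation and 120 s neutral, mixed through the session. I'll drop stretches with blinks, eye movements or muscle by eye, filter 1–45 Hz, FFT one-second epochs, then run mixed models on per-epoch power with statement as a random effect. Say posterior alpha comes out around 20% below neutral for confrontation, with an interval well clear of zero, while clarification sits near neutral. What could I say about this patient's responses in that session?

I'll start with how much data survives. If roughly 30% is rejected, I have about 430 clarification epochs, 200 confrontation, 70 interpretation and 85 neutral. At a guessed five to ten seconds per statement, that is roughly 30 to 60 confrontations against 12 to 24 neutral statements. Neutral limits the precision, but the statement random effect allows for epochs clustering within statements. One-second epochs give 1 Hz resolution, enough for alpha, and mixing the categories through the session makes slow drift from fatigue or electrodes a poor explanation.

My main question is whether confrontation provokes more blinking and movement, so that rejection leaves a different sample of it. Suppose I lose 40% of confrontation and 20% of neutral. To create a 20% deficit from nothing, the extra discarded epochs would need about twice the alpha of those retained. That seems unlikely, since agitated moments tend to have less alpha, and removing them would more probably shrink the difference. Residual muscle activity mostly adds power at higher frequencies, and blinks are mainly slow and frontal, so neither readily lowers posterior alpha. I'd report retention by category, but I don't expect it to overturn this.

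I also wonder about timing, because alpha dips for roughly a second or two when someone starts speaking. Much shorter confrontations would contain proportionally more of that dip. But even a 30% dip occupying 40% of confrontation time and 20% of neutral time gives only about a 6% difference, and neutral remarks are probably the shorter ones anyway.

So I'd say that, in this patient and session, posterior alpha during artifact-free listening was about 20% lower for confrontations than for neutral statements, while clarification showed no clear difference. That is consistent with greater attention or arousal during confrontation. It is a within-session association, which doesn't identify a particular emotion, separate the technique from its content and delivery, or establish therapeutic benefit.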